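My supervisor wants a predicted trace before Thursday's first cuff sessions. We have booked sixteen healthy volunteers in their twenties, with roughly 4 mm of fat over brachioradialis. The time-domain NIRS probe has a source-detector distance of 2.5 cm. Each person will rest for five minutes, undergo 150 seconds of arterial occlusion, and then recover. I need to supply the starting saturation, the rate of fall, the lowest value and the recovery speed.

The number that matters most is the downslope, and I should take it from equipment like ours. My first instinct is the familiar 10 or 11 points per minute, perhaps more because late photons travel deeper. But that pace fits a clinical continuous-wave oximeter, and using it here could put me out by about two and a half times. Converting muscle oxygen consumption into a slope is no safer, since the displayed value depends on what the probe samples and how the signal is fitted.

For this muscle, spacing and fat thickness, I will draw a baseline near 70% and a decline of about 4 points per minute, with many people between 3 and 5. If it stays linear, the minimum is 70 − 4 × 2.5 = 60%. After release, I will show a rise of roughly 1 point per second and then an overshoot.

I will label the sketch provisional, because these expectations rest on a single instrument design. On Thursday I will verify that the finger pulse stops, fit the first sixty seconds, and revise accordingly.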